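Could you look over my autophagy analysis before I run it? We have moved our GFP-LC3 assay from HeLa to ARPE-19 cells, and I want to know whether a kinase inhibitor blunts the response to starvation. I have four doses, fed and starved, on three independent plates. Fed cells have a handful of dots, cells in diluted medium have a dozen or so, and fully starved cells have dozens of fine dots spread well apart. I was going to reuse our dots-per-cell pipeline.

Go ahead with that pipeline. A borrowed count becomes misleading when the new cells collect the reporter into just one or two large masses, which can fade under an inhibitor while their number holds steady. That calls for measuring area and brightness relative to cytoplasm. Your cells make many distinct dots, and milder starvation gives an intermediate number, so counting suits them.

Use the same detection settings throughout, and calculate mean dots per cell for each well. Compare each dose with its matching fed or starved vehicle control, treating plates as your replicates.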